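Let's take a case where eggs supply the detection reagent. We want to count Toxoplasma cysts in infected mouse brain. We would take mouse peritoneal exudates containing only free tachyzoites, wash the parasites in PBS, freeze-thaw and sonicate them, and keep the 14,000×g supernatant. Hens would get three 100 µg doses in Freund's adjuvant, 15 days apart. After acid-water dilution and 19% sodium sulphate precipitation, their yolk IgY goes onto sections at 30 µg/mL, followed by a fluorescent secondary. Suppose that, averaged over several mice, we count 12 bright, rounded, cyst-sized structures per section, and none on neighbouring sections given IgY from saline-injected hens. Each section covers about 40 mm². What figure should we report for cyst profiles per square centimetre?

Your tachyzoites start out bathed in mouse albumin, immunoglobulin and other exudate proteins. Washing removes most of these, and there are no host cells to break open alongside them. A short wait in PBS may cost the parasites some viability and secreted protein, but sonication still releases an overwhelmingly parasite-derived mixture.

Some mouse protein will cling on, and a hen given it with Freund's adjuvant may respond. IgY from saline-injected hens cannot reveal that. But consider where those antibodies would bind on the section: plasma in vessels, leaky tissue and inflammatory cells. They would give diffuse haze, vascular outlines or small cellular profiles. To change your count appreciably, they would have to create several bright, rounded bodies tens of micrometres across per section, without an obvious accompanying vascular pattern. That is unlikely with washed parasites, and an uninfected brain section stained with immune IgY would be an easy confirmation.

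The parasite has also changed state by the time you look for it. In the brain it has become a bradyzoite, replaced major surface proteins such as SAG1, and built a wall. This could defeat an antibody against one tachyzoite-specific protein, but your hens saw a broad lysate containing many proteins shared by both stages. Sectioning exposes the cyst interior, so the IgY can reach them. Any remaining tachyzoites would also stain, but generally as scattered organisms or irregular groups, unlike the structures you describe.

I would take these as cyst profiles. Since 40 mm² is 0.40 cm², report 12 divided by 0.40, or about 30 cyst profiles per square centimetre, with the section thickness stated.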